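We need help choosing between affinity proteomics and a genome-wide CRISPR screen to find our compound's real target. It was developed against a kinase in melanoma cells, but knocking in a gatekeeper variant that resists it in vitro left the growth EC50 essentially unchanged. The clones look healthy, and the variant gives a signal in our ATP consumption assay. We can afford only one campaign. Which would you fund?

I would hold the money, because your data have not excluded the original target. The variant could be only half as active, with a second kinase keeping the clones healthy. A compound that blocks both may gain as much potency through that new dependence as it loses through resistance.

ATP consumption lumps autophosphorylation together with substrate phosphorylation. Directly measure phosphate transfer to a separate substrate, without drug, using matched amounts of each enzyme. If the variant is fully active, a search for another target is reasonable.

If it is weak, seek a more active resistant allele and profile the compound against paralogs and pathway neighbors. Then titrate two more compounds on parental and edited cells. One should selectively inhibit the suspected backup. The other should inhibit your target while sparing both the backup and the variant. Include an unrelated drug, and repeat enough to detect 1.5-fold EC50 changes.

If the clones are hypersensitive to only the backup inhibitor among these three, your original comparison is probably confounded, although the target remains unproven. There is little precedent here, so confirm that restoring full kinase activity reverses the hypersensitivity.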